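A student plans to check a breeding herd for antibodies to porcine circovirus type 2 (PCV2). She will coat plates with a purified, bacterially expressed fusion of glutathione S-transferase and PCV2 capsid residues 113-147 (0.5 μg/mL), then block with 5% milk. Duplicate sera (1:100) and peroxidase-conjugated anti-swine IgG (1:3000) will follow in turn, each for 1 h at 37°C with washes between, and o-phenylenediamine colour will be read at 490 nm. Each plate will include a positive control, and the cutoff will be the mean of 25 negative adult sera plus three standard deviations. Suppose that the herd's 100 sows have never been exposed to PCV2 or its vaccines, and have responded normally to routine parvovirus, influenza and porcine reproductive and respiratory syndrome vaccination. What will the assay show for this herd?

Colour at 490 nm reports peroxidase retained in the well, and therefore bound swine IgG of any specificity. These sows have no PCV2-induced antibody, so a positive result would require something else to bind substantially more strongly than it does in the 25 negative adult sera.

One candidate is antibody raised against other viruses. Parvovirus, influenza and porcine reproductive and respiratory syndrome vaccines do not supply this capsid sequence, and normal responses to them should not appreciably raise nonspecific binding. The related PCV1 deserves more thought because whole circovirus antigens can cross-react. However, this assay omits the highly conserved replicase and uses only a short capsid segment that differs between the two viruses. Widespread false positives would require both common PCV1 exposure and strong recognition of that segment, which is unlikely.

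Another candidate is IgG against GST, residual bacterial protein or the milk blocker. Adult pigs commonly have antibodies to E. coli, but a purified antigen coated at 0.5 μg/mL presents little contaminant, and routine vaccination gives no particular reason for anti-GST antibodies. More importantly, the negative adults encounter the same coating and blocker, so ordinary adult background is already built into the cutoff. This herd would need systematically higher background than those animals, and nothing described suggests that.

The herd should therefore test seronegative, with all or nearly all 100 sows giving low absorbances below the cutoff while the positive control develops normally. Because the cutoff is estimated from only 25 sera and background values tend to be skewed upwards, roughly zero to two sows might read just above it. Such isolated weak results would warrant retesting alongside GST-only wells and would not, by themselves, indicate PCV2 exposure.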